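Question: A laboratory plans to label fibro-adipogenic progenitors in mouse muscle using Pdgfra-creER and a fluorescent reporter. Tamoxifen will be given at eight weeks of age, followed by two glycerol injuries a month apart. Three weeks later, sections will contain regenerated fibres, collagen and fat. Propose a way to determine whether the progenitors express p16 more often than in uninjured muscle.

Model answer: Labelling and measurement are separated by weeks in which cells can change. A marker that persists, or passes to other cells, eventually includes bearers outside the intended class. Thus natural killer cells that acquire CD3 by contact with T cells are misclassified by it.

Here, progenitors that become adipocytes keep their fluorescence. If these express p16, a pooled count will exaggerate the number of senescent progenitors.

In repeatedly injured marrow, p16 and SA-β-gal in the Lepr lineage lie mainly in adipocytes, with little in stroma. For muscle this is only a suspicion, which separate scoring should settle. Co-stain p16 with perilipin for adipocytes and PDGFRα antibody for current progenitors, assigning nuclei in z-stacks. Sorted-cell qPCR is no substitute, because preparation loses most mature adipocytes. Compare each type's density and positive proportion with controls, animal by animal. Answer yes only if the proportion rises among perilipin-negative, PDGFRα-positive cells.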